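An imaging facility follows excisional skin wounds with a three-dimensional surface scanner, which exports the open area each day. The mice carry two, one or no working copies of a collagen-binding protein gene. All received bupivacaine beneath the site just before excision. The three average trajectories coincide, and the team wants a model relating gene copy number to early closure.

The usual model regresses wound area on copy number and absorbs the shared injection into the intercept, which assumes without evidence that bupivacaine affects all genotypes equally. It can slow healing for days and take away the faster genotype's lead, even with closure dates unchanged.

To see the consequence, divide each scan's area by its day 0 value, giving f(t). Adding daily trapezoids gives each mouse an early score:

A = f(0)/2 + f(1) + f(2) + f(3) + f(4) + f(5)/2.

Let wild types average W with saline. A given mutation adds G, the drug adds D, and their combination adds a further I. Drug-treated wild types then average W + D, and mutants average W + G + D + I. Subtraction leaves G + I, which can be zero even when G is large. Better scanning cannot separate the two terms.

Saline arms isolate G. Randomise all three genotypes concurrently to either injection, with common alternative pain relief approved by a veterinarian. For each mutant genotype, estimate the saline gap minus the drug gap, −I, with a confidence interval. Positive D alongside a shrinking gap indicates masking. Published findings conflict, so measure both before dismissing the gene.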